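When does a poor score mean only "not yet"? Touch-insensitive worms clump after washing and set off late toward an odor, so a one-hour assay probably understates their attraction. Some bacteria leave a clear zone around a meropenem disk overnight, yet surviving cells form colonies there by 40 hours. Both tests allow the time that vigorous subjects need, and so confuse lateness with inability.

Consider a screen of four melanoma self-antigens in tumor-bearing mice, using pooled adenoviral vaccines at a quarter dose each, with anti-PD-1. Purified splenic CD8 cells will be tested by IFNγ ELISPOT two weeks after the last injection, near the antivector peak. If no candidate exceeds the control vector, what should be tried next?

Here too the vigorous subject sets the clock. Antivector T cells correspond to the normal worms and the bacterial lawn, while self-reactive cells may be the stragglers. Moving straight to new candidates could therefore waste a useful antigen. Worms can be left to disperse before the odor is added, but T cells need their stimulus to get started, so the extra time must come afterward.

With vesicular stomatitis virus vaccines, limited evidence shows that a self-antigen response can grow when antiviral kinetics predict decline, being undetectable at a pooled dose on day 10 but positive on day 30. For adenovirus, this is only a suspicion. Test it by repeating the screen with a harvest about 30 days after the last injection, adding each vaccine alone at full dose. Match control vectors for total dose, blockade and date, and sample later still if counts are borderline but rising.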